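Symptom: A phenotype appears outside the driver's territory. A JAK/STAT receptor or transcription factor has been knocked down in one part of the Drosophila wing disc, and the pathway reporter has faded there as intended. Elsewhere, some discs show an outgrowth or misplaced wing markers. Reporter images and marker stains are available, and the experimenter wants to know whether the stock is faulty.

Likely cause: The knockdown may be working correctly. JAK/STAT activity keeps production of the ligand Unpaired in check. Silenced cells oversupply it, and responsive cells nearby can signal strongly enough to adopt wing fate. Another effective hairpin would be expected to do the same.

Diagnosis: Measure the reporter in the untargeted region against the equivalent region of separate control discs. An internal ratio cannot reveal this increase, because it defines the affected tissue as normal. Probe for intensified, unrefined upd expression inside the knockdown, and look outside it for diminished mirror and ectopic Nubbin.

Confirmation: Combine dome RNAi with dominant-negative Dome, choosing a hairpin that recognizes only the intracellular portion absent from the construct. This receptor soaks up ligand, so outgrowths caused by escaping Unpaired should vanish. Support for this rescue rests on wing fate, so image the reporter too if you need to claim normal signalling.

Remedy: Use dominant-negative Dome alone whenever the surrounding tissue must remain undisturbed, and verify that its potentially weaker inhibition is sufficient.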